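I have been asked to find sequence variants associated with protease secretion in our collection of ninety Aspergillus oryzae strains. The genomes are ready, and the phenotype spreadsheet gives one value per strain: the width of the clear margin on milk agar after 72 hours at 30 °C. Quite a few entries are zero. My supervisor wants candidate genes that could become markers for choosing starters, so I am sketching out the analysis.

Ordinarily I would feed those widths straight into an association model, but I could end up mapping growth rate. Fast strains can overrun their clearing, so the zeros may conceal good secretors. A growth covariate cannot recover hidden halos, and an earlier endpoint may precede much enzyme accumulation.

I therefore need new phenotypes, using cold to stop the mycelium while secreted protease continues digesting. I will spot about 1,000 conidia on replicate plates of constant depth and nitrate-free recipe, grow them for 3 days at 30 °C, and mark and photograph the margins. After 7 more days at 4 °C, protected from drying, I will log colony diameter C, outer clearing diameter H and (H − C)/2.

First I will try our fastest spreaders, checking for spare agar, unmoving margins, positive-control clearing and opaque blanks, before fixing one schedule.

Sensitivity to small differences is unknown, so I will compare scores with supernatant activity at fermentation pH and temperature before mapping. Any marker will also need checking in koji, where protease regulation differs.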